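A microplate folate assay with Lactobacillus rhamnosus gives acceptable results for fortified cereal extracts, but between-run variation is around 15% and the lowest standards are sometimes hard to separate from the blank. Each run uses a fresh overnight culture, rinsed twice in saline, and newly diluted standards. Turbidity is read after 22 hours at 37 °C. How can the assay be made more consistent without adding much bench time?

Replace the daily overnight culture with a large batch of frozen, single-use inoculum. Fresh cultures differ in growth phase and stored folate, which probably explains both the variation and the poor separation from the blank. Saline rinses cannot remove folate inside the cells.

Grow the strain in assay medium with limiting folate, starting with about 0.1 to 0.3 ng/mL, and harvest in late log phase. Wash twice, resuspend in folate-free assay medium, mix with an equal volume of sterile 80% glycerol, and freeze aliquots at −80 °C. Run one plate with several inoculum dilutions and choose the lightest that gives a full curve at 22 hours. After that, each run needs only a thaw and a fixed dilution.

Batch the standard too. Check the stock concentration by UV absorbance, dilute it in 0.5% sodium ascorbate, and freeze single-use portions protected from light. Freeze aliquots of one cereal extract at the same time and include one on every plate to track drift. Around 10% between runs is a reasonable target.

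If the blank stays high, compare it with uninoculated medium. Growth only in the inoculated blank suggests remaining carryover or folate in the reagents, so lighten the inoculum, then try another medium lot. If the blank is low but the bottom standards are noisy, seal the plates tightly, avoid the outer wells, and resuspend fully before reading. Fortified extracts can usually be diluted to fall in the middle of the curve anyway.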